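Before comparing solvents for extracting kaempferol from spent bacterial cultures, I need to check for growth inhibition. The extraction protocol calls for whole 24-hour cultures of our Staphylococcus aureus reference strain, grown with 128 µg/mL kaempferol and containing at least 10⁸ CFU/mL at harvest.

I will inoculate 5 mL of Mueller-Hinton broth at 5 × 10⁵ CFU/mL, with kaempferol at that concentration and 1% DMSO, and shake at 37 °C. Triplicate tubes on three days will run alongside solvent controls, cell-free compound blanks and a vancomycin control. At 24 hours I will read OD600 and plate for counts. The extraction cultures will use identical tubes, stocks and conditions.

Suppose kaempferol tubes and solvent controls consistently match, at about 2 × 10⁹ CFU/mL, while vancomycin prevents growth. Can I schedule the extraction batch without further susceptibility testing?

The extraction protocol needs at least 10⁸ CFU/mL at harvest, and 2 × 10⁹ clears that twentyfold. Plate counts might be off by a factor of two, but that would not close the gap, especially with agreement across three days. Vancomycin shows that my setup can register inhibition, and because I am counting colonies, any color or haze from kaempferol cannot pass for growth.

Could a single reading at 24 hours hide an effect? Going from 5 × 10⁵ to 2 × 10⁹ takes about twelve doublings, which S. aureus can manage in roughly six to eight hours in shaken broth. Treated cells could grow considerably more slowly and still catch up with controls that had reached their plateau. I therefore could not claim that growth rate is unaffected, but I will harvest at 24 hours, exactly when I counted.

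I also doubt that all the kaempferol will dissolve. At 128 µg/mL it is about 0.45 mM, a lot for a poorly soluble flavonol in only 1% DMSO, and some may oxidize during incubation. The cells could be exposed to much less than I added, which would undermine a claim that the strain tolerates that concentration in solution. My extraction cultures, however, will use the same stocks, tubes and conditions, so whatever precipitates or degrades in the test should do the same in the batch. And since I am extracting whole cultures, any undissolved part of the 640 µg in each tube goes into the extraction along with the cells.

A dilution series or growth curve would tell me more about kaempferol as an antibacterial, but neither could overturn a direct count of the very preparation I intend to use. If the results come out as supposed, I will have made that preparation successfully nine times, and I can be very confident that it will work again. I will record that these conditions meet the required harvest density and schedule the extraction batch without further susceptibility testing.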